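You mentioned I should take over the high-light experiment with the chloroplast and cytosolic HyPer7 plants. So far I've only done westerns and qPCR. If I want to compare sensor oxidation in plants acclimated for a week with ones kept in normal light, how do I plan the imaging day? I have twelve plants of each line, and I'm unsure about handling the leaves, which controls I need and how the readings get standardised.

Use six plants per line in each light treatment, and scale each sample to its own reduced and oxidised readings. Practise on spare leaves from both treatments first, then book a full day.

1. Grow sensor-free plants under both conditions for background subtraction, since high light changes autofluorescence.
2. Prepare fresh 10 mM DTT and 10 mM peroxide in imaging buffer, such as 10 mM MES, pH 5.8.
3. Alternate treatments throughout the day, leaving plants in their own light until needed.
4. Cut a disc from the same leaf position, mount it in buffer with a tape spacer, and image after a fixed delay, say five minutes.
5. Excite sequentially at 405 and 488 nm, collecting 505 to 535 nm. Take three fields in one cell layer, keeping settings fixed within each line. Use minimal laser power, because illumination generates chloroplast peroxide, and leave headroom for the oxidised signal.
6. Infiltrate with DTT, image after about five minutes, wash well, and repeat with peroxide, reading at three minutes before the response fades. If time is short, calibrate three plants per group and use their mean endpoints.
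7. Check that DTT lowers the ratio relative to buffer-infiltrated discs in every group, since it can oxidise HyPer7 in leaves with altered redox balance. If it fails after acclimation, use that line's normal-light endpoints for both treatments and say so. If their maxima also differ, report ratios relative to normal-light controls.
8. Subtract background and calculate R as 488/405. The percentage of sensor range is 100 × (R − Rreduced)/(Roxidised − Rreduced).

Average the fields within each plant, as you would qPCR technical replicates, and compare treatments within each line.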